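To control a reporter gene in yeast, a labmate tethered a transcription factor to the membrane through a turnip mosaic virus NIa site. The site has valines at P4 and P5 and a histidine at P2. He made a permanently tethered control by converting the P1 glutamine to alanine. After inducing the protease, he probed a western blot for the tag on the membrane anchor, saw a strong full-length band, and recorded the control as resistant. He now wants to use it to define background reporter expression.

The blot does not yet establish resistance. A strong full-length band is compatible with partial cleavage, and the one fragment he could detect might be unstable. Even a little released factor could raise his supposed background.

The design itself gives the main reason for doubt. These proteases prefer valine at P4 and a small residue just after the cut. His added alanine supplies that small residue for a cut after the histidine, with the old P5 valine now serving as P4.

He should inspect the mutant from P8 to P3′, trying cuts one and two residues to either side. Any register with a P4 valine and a P1′ alanine, serine, threonine or glycine is suspect, even without glutamine. Because the upstream one matches, he should replace both P2 and P1 with alanine and inspect the result again.

He should then tag both ends and compare the original, single and double versions under active and inactive protease, looking for fragments. The explanation is inferred from one plant protein, so the double mutant needs this test in yeast before it defines background.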